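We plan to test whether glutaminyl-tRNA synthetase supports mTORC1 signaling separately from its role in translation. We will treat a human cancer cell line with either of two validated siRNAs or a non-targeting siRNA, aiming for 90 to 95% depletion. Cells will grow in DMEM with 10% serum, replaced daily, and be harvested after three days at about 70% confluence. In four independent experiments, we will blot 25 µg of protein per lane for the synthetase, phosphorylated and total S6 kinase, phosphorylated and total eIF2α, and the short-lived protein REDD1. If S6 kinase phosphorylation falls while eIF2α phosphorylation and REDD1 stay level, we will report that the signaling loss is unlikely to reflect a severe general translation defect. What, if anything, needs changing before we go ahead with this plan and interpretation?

The interpretation holds only if a severe translation defect would necessarily shift eIF2α phosphorylation or REDD1 at day three. Two validated siRNAs make off-target effects unlikely, while daily feeding and subconfluent harvest largely exclude nutrient exhaustion and crowding.

Depleting the synthetase could leave glutamine tRNA uncharged, activating GCN2 and raising eIF2α phosphorylation. However, the resulting ATF4 response induces GADD34, which promotes dephosphorylation. After three days, phosphorylation could be near baseline while elongation remains limited by charged tRNA.

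REDD1 seems a safeguard because it disappears quickly when translation is acutely blocked. Yet its abundance also depends on transcription and degradation, and its gene is an ATF4 target. More transcript translated less efficiently could yield an unchanged band. Both markers could therefore stay level through the same stress response, which could also suppress mTORC1 by inducing Sestrin2.

Do the other observations exclude this? Loading equal protein conceals reduced output per cell, and total S6 kinase and eIF2α are too stable to be sensitive reporters. Reaching 70% confluence could reflect growth before depletion took hold. The residual enzyme may well sustain translation, but that is the very point requiring evidence.

The plan should therefore add a direct measurement of protein synthesis at harvest, using a short radiolabeled methionine pulse in otherwise unchanged medium, normalized to cell number, with cycloheximide defining background. Because reduced mTORC1 activity can itself lower translation, it should also include control cells given an mTOR inhibitor at a dose matching the fall in S6 kinase phosphorylation.

If synthesis is largely preserved with both siRNAs while signaling falls, the proposed conclusion is justified. If it drops well below the inhibitor control, a separate signaling role remains unproven. Some reduction is likely, although its size is uncertain, and confidence is high that the two level markers alone cannot exclude a severe defect.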